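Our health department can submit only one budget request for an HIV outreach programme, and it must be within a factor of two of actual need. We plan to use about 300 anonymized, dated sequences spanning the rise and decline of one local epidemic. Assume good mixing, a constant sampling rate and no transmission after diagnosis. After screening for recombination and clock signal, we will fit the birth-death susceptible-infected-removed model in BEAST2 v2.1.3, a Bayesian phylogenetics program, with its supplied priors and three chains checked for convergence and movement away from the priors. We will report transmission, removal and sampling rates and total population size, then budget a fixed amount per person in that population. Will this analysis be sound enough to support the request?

Because the budget is proportional to total population size, that one parameter has to be right within twofold, however well the others are estimated.

Population structure, changing sampling effort and transmission after diagnosis could all distort this model, but your assumptions exclude them. Recombination and weak clock signal could distort the dated tree, and you are screening for both. Covering the rise and decline also helps, because population size only affects the dynamics once susceptible people start running out.

Yet the slowdown mainly tells me what fraction of susceptible people has been used up. Turning that into a head count requires knowing what share of infections was sequenced. For a nearly completed epidemic, the number of sequences is roughly the population multiplied by the fraction infected and the fraction sampled. If 80% were infected, 300 sequences could mean 750 people with half of infections sampled, or 3,750 with a tenth sampled. That is a fivefold range, and a constant sampling rate is still an unknown one.

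Can the branching times settle it? With constant rates, a birth-death tree identifies net growth and the product of the transmission and sampling rates, leaving the three separate rates undetermined. Susceptible depletion adds information, but it may separate them only weakly, and this implementation approximates the epidemic with piecewise constant rates. The supplied priors, which know nothing about your locality, could therefore largely set the scale. Three chains would agree because they share those priors and that approximation. Movement away from the priors would not reassure me either, since constraining a combination of parameters can shift each one without locating any of them correctly.

I would not base the request on this analysis alone. I am fairly confident that it carries a substantial risk of missing by more than twofold while passing every check. Anchor the sampling fraction with local diagnosis and sequencing records, and size the budget from an independent estimate of the population at risk, using the phylogeny as supporting evidence.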